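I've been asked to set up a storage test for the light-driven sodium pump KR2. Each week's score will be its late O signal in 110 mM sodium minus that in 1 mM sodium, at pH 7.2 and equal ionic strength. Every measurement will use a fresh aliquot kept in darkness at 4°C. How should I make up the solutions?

Cumulative bleaching is the obvious worry, but no aliquot gets measured twice.

What needs thought is that I must fill the low-sodium solution with another salt and then subtract whatever it gives. Any activity in a blank comes straight off the answer. I'm reminded of Chlamydia-infected cultures, where merely replacing the medium lowers the histone marks that a drug is supposed to lower, possibly by restoring enzyme cofactors.

My equivalent routine step would be swapping in KCl. If that supports some O, I'll score the protein as less responsive than it is.

KR2 can in fact pump potassium weakly, which is probably why KCl leaves a small O signal that 1 mM sodium hardly produces. Results differ among labs, so I'll check our stock.

I'll fill with non-transported N-methyl-D-glucamine, and in week one compare it with potassium at identical sodium, pH and ionic strength. I'll verify pH each time, since O can change without transport changing. The protocol will also say that a flat low-sodium trace doesn't demonstrate proton pumping.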